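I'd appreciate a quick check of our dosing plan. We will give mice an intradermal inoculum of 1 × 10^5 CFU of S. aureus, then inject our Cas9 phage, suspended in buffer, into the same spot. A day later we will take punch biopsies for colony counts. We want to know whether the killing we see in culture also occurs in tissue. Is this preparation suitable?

Inject 5 × 10^7 particles per site in your buffer, for an MOI of 500, and give control mice the same dose of non-targeting phage. Plain liquid fails when Cas9 phage is sprayed onto the skin surface, probably because it dries, and that is where swabbing it on in hydrogel helps. Your needle places the phage inside the dermis, where a liquid suspension works. Expect viable counts at 24 hours to be several hundredfold below the control. Keep the buffer and proceed as planned.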